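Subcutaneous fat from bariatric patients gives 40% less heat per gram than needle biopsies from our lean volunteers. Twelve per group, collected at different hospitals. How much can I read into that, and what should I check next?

You can't read much into it yet. The direction is plausible, but larger adipocytes mean fewer cells per gram, which alone could give a 40% drop with no change in heat per cell. Cells only about 20% wider would do it. Obesity is also completely confounded with hospital and, assuming the bariatric samples were excised, with sampling method and anaesthesia. No statistical adjustment can separate those.

Check the denominator first. Measure adipocyte size and lipid content on any remaining tissue and express heat per cell. DNA is a useful cross-check, though it also counts the extra immune cells in obese fat. If the gap disappears, cellularity is the likely explanation.

Next, compare time to measurement, transport temperature, medium, fragment size and washing, since needle samples tend to be bloodier and more finely divided. Hours on ice can lower basal heat in mouse fat even after rewarming. Human fat may differ, so if only one hospital ships on ice, split a few samples between ice and culture medium at 37 °C to check. Plot heat against delay within each group, and check anatomical site, age, sex, diabetes, medication and preoperative dieting.

The most useful new experiment is to take needle and excised samples from the same site in five or six bariatric patients at the start of surgery, and process them identically. If the gap survives that and the per-cell correction, confirm it with lean elective surgery patients at the same hospital. Until then, report it as a per-gram difference between cohorts, with its confidence interval.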